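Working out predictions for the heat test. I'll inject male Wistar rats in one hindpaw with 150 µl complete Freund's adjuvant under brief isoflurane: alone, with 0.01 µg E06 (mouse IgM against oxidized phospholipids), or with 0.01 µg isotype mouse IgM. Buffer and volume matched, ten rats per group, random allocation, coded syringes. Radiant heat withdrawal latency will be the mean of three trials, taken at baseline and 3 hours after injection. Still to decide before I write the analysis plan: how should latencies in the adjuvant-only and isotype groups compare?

By 3 hours, complete Freund's adjuvant should have produced a swollen paw with sensitised heat nociceptors, so withdrawal latency should be clearly below baseline. Both groups receive the same adjuvant, buffer, volume and brief anaesthetic, and the isoflurane will have worn off well before testing. The only difference is the control IgM.

Could that antibody itself numb or irritate the paw? The dose is 10 ng, which at roughly 900 kDa is about 10 femtomoles, or around 70 pM in the injection. IgM has no general local anaesthetic action, and an isotype control should have no relevant target in the tissue. Irritation from foreign protein or trace contaminants at this dose would be negligible beside 150 µl of oil and killed mycobacteria. Three hours is also far too short for a rat to mount a new antibody response to mouse protein. There is no plausible effect large enough to shift the comparison.

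For the analysis, I will compare 3-hour latencies with baseline as a covariate, making E06 versus isotype the primary contrast. I will report isotype versus adjuvant alone as a difference with its confidence interval, since ten rats per group will leave some chance scatter.

My prediction is that the adjuvant-only and isotype groups will start at similar baselines and fall to similarly short latencies at 3 hours, with no meaningful difference between them.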